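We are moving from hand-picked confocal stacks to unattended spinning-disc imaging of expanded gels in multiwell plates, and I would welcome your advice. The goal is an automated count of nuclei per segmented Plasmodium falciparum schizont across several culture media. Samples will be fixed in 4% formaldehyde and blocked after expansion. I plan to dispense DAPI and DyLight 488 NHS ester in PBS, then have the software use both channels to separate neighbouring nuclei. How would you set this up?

Your software needs nuclear borders, and the dye in PBS will mostly hand it bright rhoptries and other dense bodies. Make the staining mix in 3% BSA/PBS, which yields outlines of the nuclei, the parasite plasma membrane and the red cell. Albumin in the blocking buffer alone leaves you with the dense pattern.

Dispense 10 µg/mL dye with DAPI in that diluent, cover the plate against light and leave it for 2.5 hours at room temperature. Use the same diluent in every well and save it in the metadata, or a staining difference could look like an effect of the medium. If plate handling later forces a change of fixative, check both diluents on a divided gel.

For counting, you can subtract the NHS channel from DAPI, generate 3D surfaces with an automatic threshold and check them visually. That works in segmented schizonts, though DAPI by itself may do just as well. Run both versions on a few hand-counted cells, and adopt subtraction only if it agrees better with your counts and leaves the nuclei intact.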